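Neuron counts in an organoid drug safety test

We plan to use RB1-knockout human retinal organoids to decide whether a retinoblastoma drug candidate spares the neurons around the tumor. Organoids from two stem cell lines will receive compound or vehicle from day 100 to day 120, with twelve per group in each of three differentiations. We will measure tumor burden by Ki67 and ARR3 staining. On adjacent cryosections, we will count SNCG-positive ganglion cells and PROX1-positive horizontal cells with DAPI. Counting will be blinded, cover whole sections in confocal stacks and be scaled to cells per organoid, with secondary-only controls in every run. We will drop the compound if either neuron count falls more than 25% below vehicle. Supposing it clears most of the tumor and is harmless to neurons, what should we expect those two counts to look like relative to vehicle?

SNCG and PROX1 identify ganglion and horizontal cells reasonably well in normal retina, where those cells have stopped dividing and settled their identity. In an RB1 knockout, you cannot assume either. Cells can switch on neuronal markers while continuing to cycle, and cone-derived tumor cells can express genes from other retinal lineages. PROX1 also appears in some progenitors. Part of what you count as neurons in the vehicle group may therefore be the very population the drug is meant to kill.

The timing makes this more serious. Ganglion cells are usually dwindling by days 100 to 120, so even a small marker-positive fraction of a large tumor could rival the real neurons. For illustration, if 40% of SNCG-positive cells are abnormal proliferating cells and the drug removes 80% of them, the count falls by 32% without a single healthy neuron dying.

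Your design handles the other obvious problems. Tumor shrinkage would inflate neurons as a percentage of cells, but you are estimating totals per organoid. Whole sections and blinding limit selection bias, and matched vehicle controls account for natural neuron loss. Secondary-only controls cannot help here, however, because the misleading staining would be real antigen. Nor can Ki67 and ARR3 on adjacent sections tell you whether a particular counted cell belongs to the tumor.

I would therefore expect both counts to fall below vehicle even with a harmless compound, quite possibly by more than 25%. I am fairly confident of the direction, but much less so of the size, which may differ between the markers. Your rule could discard a good drug because it works.

Keep the knockouts for efficacy, and apply the 25% rule to RB1-intact organoids from the same two parental lines, treated in parallel. To keep sight of neurons beside the tumor, stain Ki67 and ARR3 on the same knockout sections as each neuronal marker and count cells negative for both. Treat that as supporting evidence, since resting tumor cells could still slip through.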